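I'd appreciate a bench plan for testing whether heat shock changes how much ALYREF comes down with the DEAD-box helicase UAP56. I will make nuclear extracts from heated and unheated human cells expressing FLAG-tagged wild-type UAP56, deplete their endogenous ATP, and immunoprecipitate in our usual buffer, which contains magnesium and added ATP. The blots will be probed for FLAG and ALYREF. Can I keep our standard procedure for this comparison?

Your standard procedure fits. Helicase pull-downs can lose a partner when the bait carries an unvalidated E→Q mutation, or when ATP displaces the protein of interest. That is why a new complex calls for wild type in EDTA, with nucleotide tested alongside. You already have wild-type bait, and your one target is ALYREF, which UAP56 recovers from ATP-depleted nuclear extract only when nucleotide is added. Your buffer supplies what it needs.

1. Grow matched cultures for heat shock and no treatment, including tag-only cells under both conditions. Plan at least three independent repeats.
2. Prepare the nuclear extracts side by side with protease inhibitors, and apply the same ATP depletion to all of them.
3. Clear the extracts and adjust them to equal protein concentration. Reserve input samples, because heating can change how much of a protein remains soluble.
4. Add your usual magnesium and ATP from one fresh master mix. This step deserves the most care, since uneven nucleotide could look like an effect of the treatment.
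5. Incubate with equal amounts of anti-FLAG resin for one hour at 4°C.
6. Wash three times in the same buffer, keeping magnesium and ATP present and the timing consistent between tubes.
7. Elute, and run the inputs and eluates from each repeat together. Probe for ALYREF and FLAG, keeping the signals within the detector's linear range.
8. Subtract the corresponding tag-only background from each ALYREF band and divide by recovered UAP56. Compare heated with unheated samples within each repeat.
9. Examine the inputs to see whether any difference in recovery follows a difference in available ALYREF, and report both measurements.

Run the comparison with wild-type UAP56 in your existing magnesium and ATP buffer.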